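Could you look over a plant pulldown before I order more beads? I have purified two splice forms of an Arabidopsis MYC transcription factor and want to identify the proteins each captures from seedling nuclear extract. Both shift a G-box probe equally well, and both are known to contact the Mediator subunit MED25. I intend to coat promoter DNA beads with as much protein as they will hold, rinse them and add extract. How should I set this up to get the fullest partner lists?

Let MED25 recovery decide how much of each protein you load. Filling the DNA assumes that more factor captures more coactivator, but recovery can peak and fall before the DNA is full, even on rinsed beads. Forms with matching gel shifts can have optima several-fold apart.

Fix your DNA, extract, volume, incubation and washes. Take each form through the whole pulldown in twofold steps, say 0.06 to 4 µg, alongside beads without factor. Blot for MED25, a second known coactivator, a shared epitope on the factor, and a protein that binds the beads independently as a loading control.

For each form, pick the lowest input giving nearly maximal MED25 above background, extending the range if an endpoint is best. Check that the second coactivator also recovers well.

Collect three independent pulldowns at those inputs, however unequal. Report absolute recovery and background-subtracted recovery per retained factor, and recheck differences at neighboring inputs and in seedlings.

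Evidence for the decline is narrow and comes from an animal receptor, so your curves must show whether it applies here.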